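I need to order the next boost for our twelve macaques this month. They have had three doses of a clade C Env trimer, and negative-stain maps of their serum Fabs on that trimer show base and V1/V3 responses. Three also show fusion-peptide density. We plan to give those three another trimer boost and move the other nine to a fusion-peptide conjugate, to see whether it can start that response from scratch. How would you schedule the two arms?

Hold the assignments, because some of those nine may already have fusion-peptide antibodies. Maps made only on the immunogen can miss conserved gp41 responses, so you could mistake boosting for priming. Complex pre-boost Fabs from all twelve separately with a related, native-like trimer they never received, choosing one that conserves the fusion peptide and binds their sera. Keep conditions and particle counts comparable. Count a macaque as positive if either probe shows the response, and check the remaining negatives by competition or epitope-mutant binding. Then assign the arms and order the boosts.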